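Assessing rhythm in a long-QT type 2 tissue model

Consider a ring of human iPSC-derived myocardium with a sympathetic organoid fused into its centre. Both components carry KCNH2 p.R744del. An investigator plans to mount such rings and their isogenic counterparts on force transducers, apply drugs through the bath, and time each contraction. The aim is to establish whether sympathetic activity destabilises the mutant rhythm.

Each recorded interval arises from the muscle's own activity together with whatever its nerves and the bath deliver. Isoprenaline supplies beta-adrenergic stimulation directly, and it accelerates these mutant rings without making them irregular. Nicotine under atropine, used to stimulate the neurons, makes them irregular while sparing isogenic controls. The reason for the difference is unknown.

The experiment therefore needs both challenges. Set calcium to the concentration giving half-maximal force and record a baseline. Apply 30 µM nicotine under 100 nM atropine, and test 1 µM isoprenaline separately. Calculate the standard deviation of interbeat intervals, for which the first 30 seconds is a workable window, and compare it with baseline and across genotypes. Examine the traces for extra beats, because a changing rate also alters variability.

A direct drug action on mutant muscle has not been excluded. Give neuron-free mutant rings the nicotine challenge too, counting only irregularity above their own resting level.

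When irregularity is provoked solely in innervated mutants given nicotine, retain the neurons in the model, however steady the isoprenaline traces look.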